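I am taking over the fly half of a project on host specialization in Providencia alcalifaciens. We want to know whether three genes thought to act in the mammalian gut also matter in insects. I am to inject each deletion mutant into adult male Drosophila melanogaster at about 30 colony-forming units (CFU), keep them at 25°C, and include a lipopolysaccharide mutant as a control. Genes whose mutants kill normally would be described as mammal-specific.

"Mammal-specific" would rest on finding nothing in flies, so that negative has to be sound. In this very host and species, a mutant can kill like wild type at about 30 CFU but later and less often at about 10. It may be true of none of my three, but the present design could not tell me. Saturation of the assay is a possible explanation, though nobody needs to settle that for me to plan this.

The lipopolysaccharide control will not rescue the inference. Even if it kills late at 30 CFU, another mutant may differ only lower down.

Here is what I need to do.

First, I will confirm the doses with our wild type. I want about 30 CFU to kill everything within three days and about 10 to leave roughly one fly in twenty alive near day four. If the lower dose leaves none, I will reduce it again before judging any gene.

Second, I will inject mutants and wild type at both doses with matched viable counts, using 60 flies per group and a buffer group to show deaths from wounding.

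Third, I will count survivors every 2–6 hours for about four days, which means arranging help overnight. Each mutant gets a log-rank comparison against wild type at the same dose.

Fourth, I will repeat any comparison that differs only at the lower dose, injecting both strains on one day and plating each inoculum. A few cells are a large share of ten, and an underdosed mutant could look weak. If the difference goes away at matched counts, I will not call it attenuation. If it stays, I will report low-dose attenuation and complement the deletion before saying that the gene matters in flies.

Finally, overlap at both doses goes down as no difference detected over that range.

I will book flies for both doses and keep "mammal-specific" out of the draft.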